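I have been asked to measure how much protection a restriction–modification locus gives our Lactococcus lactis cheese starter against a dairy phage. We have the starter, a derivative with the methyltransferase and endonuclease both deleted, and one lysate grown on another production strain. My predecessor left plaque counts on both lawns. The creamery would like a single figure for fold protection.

Before dividing those titers, I need to consider what else the deletion changed. A methyltransferase can influence gene expression, and its absence could derepress a nuclease that recognizes methylated DNA. Our phage carries whatever marks its last host added. Similar plaque counts might thus mean that each lawn blocks it by a different route. I have no evidence of this in our starter, so it is a possibility to test.

The essential strain is one that still methylates but cannot cut. Fold protection will be the titer on that strain divided by the titer on the starter, using phage with unprotected sites. I'll derive intervals from replicate log titers. Phage grown on the starter should give a ratio near one.

To examine the existing deletion, I'll plate lysates grown on it, on the starter and on the other production strain across all three test lawns. Poor relative plating of starter-grown phage on the deletion would be suspicious. Restoring just the methyltransferase should then relieve that defect, compared with empty vector, without helping deletion-grown phage.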